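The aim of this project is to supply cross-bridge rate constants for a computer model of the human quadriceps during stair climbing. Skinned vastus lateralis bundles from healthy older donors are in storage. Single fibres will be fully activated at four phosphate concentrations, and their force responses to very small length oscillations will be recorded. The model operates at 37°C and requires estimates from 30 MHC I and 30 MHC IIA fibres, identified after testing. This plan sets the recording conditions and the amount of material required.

All parameters will be measured directly at 37°C. Recording in a cool bath and scaling the rates would seem to protect the fast fibres, but metabolite effects can change with temperature in ways that a single scaling factor cannot recover. Such protection should also be unnecessary. When fixed ends, a cool first activation and tiny length changes are combined, both types withstand about three minutes of maximal activation at 37°C, with roughly one fibre in twenty excluded.

Assuming 35% MHC I and 55% MHC IIA, we expect to test 30/(0.95 × 0.35), or 91 fibres. We will reserve time for 98, which covers 12% exclusion. Fast fibres will receive no extra allowance.

Each fibre will be fixed with dye-marked glutaraldehyde at two end regions 1–2 mm apart, where fresh T-clips will be placed. Solutions will contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Sarcomere length will be set to 2.65 µm before one maximal activation at 15°C and reset after relaxation. The relaxed fibre will then be warmed over 1–2 minutes, its force baseline reset, and low-EGTA pre-activating solution applied.

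Plateau tension will be recorded at the four concentrations in random order. That order will be repeated without relaxation, with about 40 seconds of oscillation at 0.05% of length and 3–200 Hz in each.

The complex modulus will be fitted as Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), with angular frequency ω and α = 1/s. The first term represents structural viscoelasticity, and B and C are cross-bridge magnitudes. The force-production rate 2πb and detachment rate 2πc will inform the model. Tension will be checked around each sweep, and a loss above 10% or a poor fit will exclude the fibre.

Because the expected survival has a narrow evidence base, we will tabulate losses by type and solution and log preparation breakages separately. Exclusions clearly above 12% will prompt a review of fixation and handling before any cooling. We will not assume similar survival for MHC IIX fibres or shortening experiments.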